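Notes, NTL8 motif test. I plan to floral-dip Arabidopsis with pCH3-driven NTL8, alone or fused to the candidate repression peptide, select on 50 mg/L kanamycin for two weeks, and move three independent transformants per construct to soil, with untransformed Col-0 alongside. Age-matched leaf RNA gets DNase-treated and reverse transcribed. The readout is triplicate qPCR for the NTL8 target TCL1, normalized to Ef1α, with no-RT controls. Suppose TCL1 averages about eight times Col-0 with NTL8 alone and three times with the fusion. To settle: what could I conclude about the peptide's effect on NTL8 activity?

The obvious reading is that the peptide weakens NTL8, cutting TCL1 induction from eightfold to threefold, a drop of about 60%.

That assumes both sets of plants make similar amounts of NTL8, which I am not measuring. Each transformant has its own insertion site, copy number and degree of silencing, and expression from the same construct can differ tenfold or more between plants. Kanamycin survival does not equalize it. With only three plants per construct, a 2.7-fold gap could easily come from drawing stronger expressers for NTL8 alone. Triplicate qPCR, Ef1α and no-RT controls check the measurement but say nothing about transgene dose.

I should measure NTL8 transgene RNA in the same cDNA, using an amplicon shared by both constructs, and plot TCL1 against it for perhaps ten or more transformants each. Less TCL1 at matched expression would support a peptide effect, and protein levels would then separate lower activity from lower stability.

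As planned, I could conclude only that these fusion plants express less TCL1. Whether the peptide caused that remains open.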